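How much can I take away from a binding partner before I am studying something else? I have been reading about apparently floppy protein fragments that bind through two motifs. Purifying one in denaturant can largely disable its weaker motif while the stronger still grips, possibly because local structure that aligned them never returns.

Then there are membrane proteins that capture a partner from an adjacent cell only if their own cell also carries that partner. Give each cell just one of the proteins, and the complex goes undetected. Both simplifications keep the obvious binding sites and lose their support.

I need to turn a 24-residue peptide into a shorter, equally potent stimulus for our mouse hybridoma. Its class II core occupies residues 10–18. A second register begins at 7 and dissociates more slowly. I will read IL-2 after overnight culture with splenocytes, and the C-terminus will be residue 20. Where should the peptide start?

I too am deciding what counts as surplus, and removing a hidden support usually weakens an interaction. My core resembles the strong motif, and the upstream residues the overlooked helper. Starting at 8 would eliminate the rival's first anchor and retain the usual backbone hydrogen bonds, but I could lose potency while still seeing reassuring IL-2. Unlike the missing membrane partner, my helper has to be built into the same molecule.

The analogies cannot locate the boundary. That comes from limited mouse evidence: native residues three and four places before the core can be worth severalfold in potency, probably by securing the peptide on MHC, and glycines are incomplete substitutes. Slow dissociation alone doesn't prove that the rival interferes, and cutting it out may cost more than tolerating it. I will order native 6–20, starting at P-4, and titrate it against the parent, 7–20 and 8–20. Anything shorter must repeatedly preserve both EC50 and maximum.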